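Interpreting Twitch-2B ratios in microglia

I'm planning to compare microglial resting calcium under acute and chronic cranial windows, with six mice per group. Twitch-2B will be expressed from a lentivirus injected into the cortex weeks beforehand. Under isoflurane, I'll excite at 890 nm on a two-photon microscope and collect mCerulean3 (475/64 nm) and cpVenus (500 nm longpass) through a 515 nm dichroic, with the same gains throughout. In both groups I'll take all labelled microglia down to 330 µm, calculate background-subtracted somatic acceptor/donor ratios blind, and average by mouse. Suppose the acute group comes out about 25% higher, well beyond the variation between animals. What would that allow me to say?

If a 25% difference were misleading despite fixed gains, background subtraction and blinding, the likeliest hidden step would be the passage of emitted light out of the brain. Tissue scatters and absorbs cyan and yellow light unequally, so the ratio can drift with depth. A clearer window might admit more deep cells, or a fresh one might have blood beneath it.

To explain the result, however, one group would need to lose about a fifth more of its donor light relative to acceptor light. Two-photon detection collects scattered photons, the emission bands are adjacent, and haemoglobin absorbs in both. A rough estimate is a shift of several percent to perhaps 15% across the full 330 µm. Since both groups cover the same range, only a fraction of that would separate their means. Visible bleeding or grossly different depth distributions would be needed, and comparing ratios at matched depths in the existing images would reveal the latter.

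A second possibility is that the acute mice have spent longer under isoflurane, or are colder, because imaging follows surgery. This could alter microglial calcium, but with body and window temperature maintained it is a less likely main cause than the craniotomy itself, since microglia respond to nearby injury with calcium signals. It mainly limits which part of the acute procedure can be credited. Lentiviral injection is shared by both groups and occurred weeks earlier.

The result would therefore support higher resting somatic calcium in labelled microglia under acute windows than under chronic ones, in isoflurane-anaesthetized mice, most plausibly reflecting recent surgery. It should be reported as a 25% higher ratio, because the sensor is nonlinear and conversion to concentration requires calibration. It would not establish that microglia under chronic windows match those in an untouched brain.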